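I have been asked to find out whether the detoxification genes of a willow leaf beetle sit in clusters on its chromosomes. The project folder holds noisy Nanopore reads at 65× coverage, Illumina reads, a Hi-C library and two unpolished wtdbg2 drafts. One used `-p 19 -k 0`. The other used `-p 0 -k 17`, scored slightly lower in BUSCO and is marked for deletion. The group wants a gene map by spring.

A missing gene or a contig break could make a cluster vanish, so I need to settle the draft first. These runs used homopolymer-compressed and ordinary k-mers, which probably find different overlaps. The one marked for deletion may hold genes and joins that the other lacks, and totals cannot tell me that.

I will list the BUSCO identifiers complete only in the weaker draft. Their count divided by the number searched is roughly the most completeness I can gain. I will also align the drafts and look for bridged breaks. If I find neither genes nor bridges, deletion is fine.

Otherwise I will run quickmerge with the more complete draft as query, `-ml 10000`, and `-l` near the other draft's N50. Support for this is thin, so my merge must beat both inputs in completeness and contiguity at equal polishing, with a believable size and little extra duplication. I should try Flye too.

Then I can polish, purge haplotigs, check short-read k-mers and scaffold. Before reporting any cluster that crosses a new join, I will inspect its Hi-C contacts.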